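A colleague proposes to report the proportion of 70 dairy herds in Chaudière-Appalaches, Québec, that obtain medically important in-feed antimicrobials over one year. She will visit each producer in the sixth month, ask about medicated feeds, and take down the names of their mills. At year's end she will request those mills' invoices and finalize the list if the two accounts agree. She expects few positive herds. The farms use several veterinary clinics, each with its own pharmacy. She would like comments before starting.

The plan needs one substantial change: agreement between the two accounts should not close the list. They can name precisely the same herds and both be incomplete. A premix from a clinic pharmacy generates no mill invoice. Why interviews also miss these herds is not known, although a midyear visit obviously cannot record later purchases. Her sources are linked, too, because the producers decide which mills she contacts.

The loss could be a few herds per hundred, which for such uncommon drugs may be around half of those she is looking for. That size comes from very few herds, so she should look for the actual buyers and not double her result.

She should ask every clinic serving each herd for its premix sales and prescriptions, not forgetting handwritten ones and those predating the study that are still valid. Each prescription should then be tied to a mill delivery, a clinic sale or no purchase. Some really do go unfilled, but she can say so only after searching the clinic's sales. She should also tie deliveries back to prescriptions, keeping the invoices because a few feeds arrive with no valid prescription for the herd.

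Her numerator is every herd with a purchase or reported use in any source, with unfilled prescriptions listed apart and no claim that everything bought was fed. The herd-by-herd comparison must treat medically important drugs on their own, or ionophores will make the sources look alike.

She could try interview prompts about outbreaks and veterinarian-supplied additions to feed or milk, without depending on them. Should she later want quantities, prescriptions need screening for missing fields, concentrations that disagree with deliveries, and validity periods standing in for treatment duration.

I recommend proceeding with clinic records included. Extra buyers should be added and collection continued. If complete records show none, her count stands. Without the records, she should report it as a minimum.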